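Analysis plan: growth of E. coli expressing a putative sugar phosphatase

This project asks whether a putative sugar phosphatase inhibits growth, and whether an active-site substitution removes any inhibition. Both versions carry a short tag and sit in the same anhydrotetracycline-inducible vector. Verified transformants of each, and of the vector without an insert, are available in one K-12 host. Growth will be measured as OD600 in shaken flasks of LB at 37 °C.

Induction timing. Inducer will be withheld until OD600 0.5, because this choice determines whether the comparison is interpretable. When supplied at inoculation, anhydrotetracycline can impair cells carrying the vector alone while sparing the bare host. An induced versus uninduced comparison would then blame the phosphatase unfairly, and comparison with the impaired vector control could conceal a true effect.

Data collection. Each plasmid strain will contribute four independent cultures, with the untransformed host grown alongside without antibiotic. Overnight cultures will be diluted to OD600 0.05. On reaching 0.5, each will be divided between a flask receiving 0.2 µg/mL inducer and a flask receiving solvent. We will measure density then and half-hourly for four hours, diluting dense samples into the linear range.

Outcome. Because exponential growth will end shortly after induction, we will use doublings, D = log2(OD at two hours / OD at induction). Each pair of flasks yields ΔD = D(induced) − D(uninduced). We will report each variant's mean ΔD minus that of the empty vector, with a confidence interval. Negative differences indicate inhibition. The two variants will also be compared directly.

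Validity. Interpretation requires that the vector control follow the same curve with and without inducer. Otherwise, we will repeat with less inducer or later addition and verify that both proteins are still produced. Microscopy will check for filamentation, which makes OD unreliable. The tags are already small, so no retagging is planned.

Limitations. The chosen density rests on limited evidence, and the sampling times are practical choices. Few doublings remain after induction, so a negative result will not exclude a weak or delayed effect. Should more time be needed, we will first induce the vector alone at 0.1, 0.25 and 0.5, and adopt the lowest density at which it grows normally.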